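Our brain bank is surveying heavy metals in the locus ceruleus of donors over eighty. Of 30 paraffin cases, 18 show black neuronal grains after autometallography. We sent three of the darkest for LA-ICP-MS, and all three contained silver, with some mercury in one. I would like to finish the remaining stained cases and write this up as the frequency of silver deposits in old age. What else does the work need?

It needs maps of the twelve unstained donors and a direct test of the grains.

First, extend ablation to the whole series, pairing each map with a neighbouring stained section. The stain is extremely sensitive, but only to reactive inorganic deposits, while the mass spectrometer counts every form. Around half or more of unstained cases could carry metal, chiefly the silver you want to count. Evidence for that proportion is thin and comes mostly from multiple sclerosis donors, so measure it yourself.

Second, hold off calling the grains silver. Unstainable silver can share a nucleus with grains seeded by mercury or bismuth too scarce to map. Following your local cyanide safety rules, strip silver from an adjacent section with potassium cyanide and repeat the development. Grains that vanish support silver, and those that survive implicate the other two metals.

For the staining itself, carry a positive control through every batch, compare pigment on a slide given only counterstain, and score the percentage of neurons holding ten or more grains.

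For mapping, 7 µm sections and a 50 µm spot will serve. Acquire silver-107, mercury-201, bismuth-209 and phosphorus, which shows cellularity. Outline the nucleus from histology, verify any iron signal against that outline, and match left with left, because the sides can differ.

Have a colleague read coded maps against thresholds drawn from blanks and nearby tissue. They should accept only anatomically plausible signal and be wary of section edges. Silver-109 will help expose interference, and processing blanks will reveal contamination.

Finally, publish all four pairings of stain and map results, including the fraction of the twelve that mapped positive, with its binomial interval. With sound controls, those donors probably hold a form the stain cannot develop, pending speciation. Grains without signal suggest trace inorganic deposits, and two negative results mean only that metal went undetected.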